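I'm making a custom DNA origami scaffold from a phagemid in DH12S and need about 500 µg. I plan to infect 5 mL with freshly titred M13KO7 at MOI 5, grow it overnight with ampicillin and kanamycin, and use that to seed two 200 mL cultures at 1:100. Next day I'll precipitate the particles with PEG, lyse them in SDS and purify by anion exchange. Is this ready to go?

The usual suspect in a failed scaffold prep is a weak helper stock, but yours is freshly titred.

I'm more concerned that you treat a small batch once and then use it as seed for a large one. That is fine for a trait that every generation keeps at full strength. If the activity wanes as cells divide, though, expansion gives you biomass without product. Such waning is a possible, unproven explanation for what can happen after helper infection.

Only your 5 mL tube gets a dose of helper. The cells in the flasks will be separated from that event by an overnight culture and a further hundredfold expansion. They may grow well under both antibiotics and release no detectable ssDNA, leaving you to redesign a scaffold that had nothing wrong with it.

For DH12S with M13KO7, plan on yield reflecting the number of cells initially infected. Grow the starter without helper or kanamycin, seed two 200 mL cultures in 2 L baffled flasks, and wait for OD600 0.6. Infecting at 0.05–0.1 can give several-fold less. Add about 3 × 10¹¹ pfu per flask, as going beyond MOI 3–5 buys nothing. After 30 minutes at rest and 90 shaking, add kanamycin to 75 µg/mL and shake overnight at that same volume.

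Some labs find otherwise, so run a small culture your original way alongside. Digest the particles from 1 mL of each with proteinase K and SDS, and compare the phagemid bands on a 0.7% gel before using any columns.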